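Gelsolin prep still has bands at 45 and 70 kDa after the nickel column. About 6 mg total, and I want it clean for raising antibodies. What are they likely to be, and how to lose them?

Assuming E. coli expression, the 70 kDa band is probably DnaK, and the 45 kDa band a tagged gelsolin fragment, since gelsolin is readily cut between its halves. An anti-His blot is the quickest check: a positive band points to a fragment, while a negative 45 kDa band could be EF-Tu, or actin from a eukaryotic host.

I'd dialyse out the imidazole, rebind to nickel and wash with 20 column volumes containing 5 mM ATP, 10 mM MgCl2 and 150 mM KCl at room temperature to release DnaK. Follow with 30 mM imidazole, then elute. Use protease inhibitors throughout and add 1 mM EGTA after elution, because calcium makes gelsolin easier to cleave.

Next, run Superdex 200 to lose the 45 kDa band, pooling narrowly. It won't resolve DnaK from gelsolin, so if that persists, use a Q column at pH 8 with a shallow 0 to 400 mM NaCl gradient.

A rabbit needs only about 1 mg, so you can afford losses. Keep 2 mg back for cutting the full-length band from a preparative SDS gel. That is your fallback, and the quicker route if the antibodies are mainly for blots or the contaminant is actin. Gelsolin fragments are harmless in the immunogen, so concentrate on DnaK, which is very immunogenic.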